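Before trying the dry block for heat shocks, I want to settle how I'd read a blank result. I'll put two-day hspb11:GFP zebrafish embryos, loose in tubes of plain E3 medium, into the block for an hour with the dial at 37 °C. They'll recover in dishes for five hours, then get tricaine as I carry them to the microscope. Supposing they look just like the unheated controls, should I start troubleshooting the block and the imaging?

Yes, that would be the right response. The anesthetic false negative with this line arises when routine tricaine is present during the heating hour. Mine will be in plain E3 for both heating and recovery, and a few minutes of tricaine at the microscope won't remove GFP that has already been made. Unanesthetized embryos of this age should respond clearly to a true hour at 37 °C, so a blank would mean that the stimulus or the readout had failed.

I'd begin by putting a thermometer probe into a matching tube with the same volume of medium. A loosely fitting tube can warm slowly or stay below the dial setting. Next I'd confirm that the embryos carry the transgene, and check the lamp, filters and exposure against a known GFP sample. After correcting any fault, I'd repeat the run alongside siblings heated in a verified water bath.

The anesthesia stays as planned, and if the trunks are dim, I'll measure the tube temperature first.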